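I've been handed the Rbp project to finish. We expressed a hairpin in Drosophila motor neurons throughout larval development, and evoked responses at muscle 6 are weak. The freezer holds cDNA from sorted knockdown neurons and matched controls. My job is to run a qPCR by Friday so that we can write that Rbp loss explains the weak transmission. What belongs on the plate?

Rbp and predicted off-targets won't settle this. Rbp RNAi can roughly halve unc-13 mRNA and deplete its protein almost as much as direct targeting, which could itself weaken transmission. So unc-13, cac and Rim become primary readouts. For each, I'll calculate E^(control Ct − knockdown Ct), with E the per-cycle amplification factor, and normalize to stable references. I'll call a partner preserved only if its confidence interval excludes a meaningful drop. The evidence for this coupling is narrow, so I'll confirm decreases by staining our synapses. If they hold, I'll write "combined perturbation."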